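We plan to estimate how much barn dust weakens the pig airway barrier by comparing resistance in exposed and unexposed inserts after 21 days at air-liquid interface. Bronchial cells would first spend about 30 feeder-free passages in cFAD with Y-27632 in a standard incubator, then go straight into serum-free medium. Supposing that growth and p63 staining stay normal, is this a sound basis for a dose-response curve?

Fractional barrier loss equals 1 − (exposed resistance ÷ control resistance), after subtracting blanks. It is therefore meaningful only if controls stay intact. Yet these cells, after long ambient-oxygen expansion, can look normal and still disintegrate within about two weeks of airlift without any dust. Whatever the mechanism, lowering oxygen during differentiation does not rescue them, while expanding them at low oxygen gives lasting sheets. It follows that the expansion must change. Grow them at 2% O₂ from isolation, then differentiate at ambient oxygen with 10 µM Y-27632 retained. If you have only a standard incubator, build the curve at around passage 2.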